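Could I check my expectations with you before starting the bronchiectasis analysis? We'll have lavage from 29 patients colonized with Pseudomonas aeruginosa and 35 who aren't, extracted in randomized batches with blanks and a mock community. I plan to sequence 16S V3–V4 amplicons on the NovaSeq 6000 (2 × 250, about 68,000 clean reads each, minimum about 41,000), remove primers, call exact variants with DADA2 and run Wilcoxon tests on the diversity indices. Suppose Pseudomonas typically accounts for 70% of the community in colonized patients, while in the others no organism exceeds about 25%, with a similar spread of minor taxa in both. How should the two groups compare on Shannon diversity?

Shannon diversity should be clearly lower in the colonized group, and with 29 and 35 patients the Wilcoxon test should detect that comfortably.

The index reflects evenness as well as richness, so one organism taking 70% pulls it down hard. For a rough illustration, suppose the minor taxa in each group are equivalent to 20 equally common variants. Using natural logs, a colonized sample gets about 0.61 from the split between Pseudomonas and everything else, plus 0.3 × ln 20, giving about 1.5. A sample whose leading organism is at 25% gets about 0.56 plus 0.75 × ln 20, or about 2.8. That is an effective diversity of four or five taxa against about 17. Your actual values will depend on the minor taxa, but the direction will hold.

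Could Pseudomonas soak up so many reads that you miss rare organisms and exaggerate the gap? Even your shallowest sample, at 70% Pseudomonas, would leave about 12,000 reads for everything else. A taxon making up just 0.01% of the community would still be expected to give about four reads, and it contributes only about 0.001 to the index. Missing dozens of taxa that rare would shift Shannon by a few hundredths, against a difference of around one unit, so your depth is ample.

I'd run the analysis as planned and expect lower values in the colonized patients, driven mainly by their loss of evenness.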